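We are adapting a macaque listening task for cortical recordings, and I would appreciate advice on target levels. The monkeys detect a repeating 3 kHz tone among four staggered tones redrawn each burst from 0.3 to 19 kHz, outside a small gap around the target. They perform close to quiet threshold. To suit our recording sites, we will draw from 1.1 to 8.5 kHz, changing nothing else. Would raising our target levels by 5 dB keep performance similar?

Plan for about 20 dB instead. Five decibels covers the added density, but confining the tones to three surrounding octaves can stop the target from standing out, producing on-frequency amounts of masking despite your gap.

Before recording, measure each monkey's threshold with four tones within a third of an octave of 3 kHz, keeping level and timing unchanged. Center your initial target levels there. Then interleave the broad and narrow ranges to measure the actual shift, because the 20 dB figure rests on limited human evidence and may differ in macaques.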